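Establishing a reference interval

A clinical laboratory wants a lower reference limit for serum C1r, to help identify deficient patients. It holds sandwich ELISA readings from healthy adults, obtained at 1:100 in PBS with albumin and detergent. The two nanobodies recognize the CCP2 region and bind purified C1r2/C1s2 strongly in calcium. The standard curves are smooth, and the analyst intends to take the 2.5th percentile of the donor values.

A percentile is meaningful here only if the assay sees the donors' C1r. Assembled C1 probably conceals these epitopes, so healthy people may appear deficient. Neither strong binding without C1q nor calculated dissociation on dilution excludes this. The laboratory should remeasure sera and standards in calcium-free diluent containing 5 mM EDTA, which breaks up the complex. Because complete recovery is unproven, it should confirm that EDTA raises serum readings without raising those of purified C1r, and that successive dilutions give matching concentrations. Only validated new values should determine the limit.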